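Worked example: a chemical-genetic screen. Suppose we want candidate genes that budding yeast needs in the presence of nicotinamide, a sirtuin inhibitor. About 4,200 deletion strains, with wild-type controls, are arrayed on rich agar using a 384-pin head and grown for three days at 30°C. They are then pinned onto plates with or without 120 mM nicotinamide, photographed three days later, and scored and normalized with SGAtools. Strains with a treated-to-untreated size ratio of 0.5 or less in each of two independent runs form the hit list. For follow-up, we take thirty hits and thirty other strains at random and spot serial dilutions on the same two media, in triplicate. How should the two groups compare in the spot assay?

Suppose I reached the end and found that the hits spotted no differently from the random strains, although the wild-type controls had behaved throughout. I would work backwards to something that repeats in both screening runs but disappears in a spot assay.

My first candidate is the pinning. Colony size depends on inoculum, neighbours and plate position, and a repeated layout can repeat those biases. To fill the hit list, though, they would have to halve growth specifically on nicotinamide, twice, after normalization. SGAtools corrects much of the spatial variation, and the treated-to-untreated ratio cancels much of the rest. I would expect a few false hits among very sick strains, whose tiny colonies give noisy ratios, but not enough to dominate.

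Next I wonder whether the two assays measure different things. Pinning transfers a dense patch of cells, whereas dilute spots require growth from a few. That usually makes spotting more sensitive, so it should preserve strong hits while revealing some mild sensitivities among the other strains. With the same medium and dose, I see no reason for the ranking to reverse.

Finally, both assays could agree for an unintended reason, such as a secondary mutation or a stress from 120 mM nicotinamide unrelated to sirtuins. Wild-type controls would miss either. Secondary mutations probably explain only a minority of hits, and other drug effects would still count as a need for that gene in nicotinamide. These limit later interpretation without undermining a candidate list.

I expect the groups to separate clearly. Most of the thirty hits should show smaller colonies or lose one or more dilution steps on nicotinamide, relative to their untreated growth and to wild type. Most random strains should resemble wild type, with perhaps a few mildly sensitive ones that missed the cutoff.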